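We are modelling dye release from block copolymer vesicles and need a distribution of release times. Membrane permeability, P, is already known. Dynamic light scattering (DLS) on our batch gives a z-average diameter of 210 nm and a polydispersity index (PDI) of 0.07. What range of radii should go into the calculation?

For membrane-limited release, the time constant is volume/(P × area), or R/(3P). Release times therefore inherit the relative spread in radius, σR/R.

DLS records an intensity-weighted decay, and PDI comes from slight curvature in its logarithm. Aggregates distort that curvature, while small particles barely register. A PDI of 0.07 can thus accompany a narrow or broad population, so do not enter √0.07 as a 26% spread.

X-rays provide a more direct route. A thin shell scatters as [sin(qR)/(qR)]², with minima at multiples of π/R. Differing radii fill in these minima, so their depth encodes the spread.

First check by transmission electron microscopy for small spheres, which scattering can miss. Then record small-angle X-ray scattering at about 1% w/w, reaching below q = π/R. Fit a vesicle model with separate Gaussian distributions for mid-membrane radius and thickness, allowing for instrumental smearing. Put the fitted radii into the release model, weighting each vesicle by its enclosed volume. Until then, label any input width as an assumption.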